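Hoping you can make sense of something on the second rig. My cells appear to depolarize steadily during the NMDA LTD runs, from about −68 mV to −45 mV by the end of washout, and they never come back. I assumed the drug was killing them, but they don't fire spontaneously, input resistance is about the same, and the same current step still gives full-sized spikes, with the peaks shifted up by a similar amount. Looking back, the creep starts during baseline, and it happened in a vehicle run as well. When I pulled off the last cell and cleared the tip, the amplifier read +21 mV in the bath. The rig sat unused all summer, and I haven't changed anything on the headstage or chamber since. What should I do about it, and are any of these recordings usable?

This is almost certainly electrode drift, most likely from a degraded silver chloride coating after the idle summer. The +21 mV offset explains nearly all of the 23 mV shift, putting that cell at about −66 mV.

1. Clean and rechloride the pipette wire in bleach for 15 to 30 minutes, then rinse well. Replace or rechloride the bath reference, and remake any agar bridge.
2. Clean salt from the holder and connectors, and check that only chlorided silver contacts solution.
3. Zero an open pipette in the bath with perfusion and heating running. Aim for under 1 to 2 mV of drift in 30 minutes, including a solution switch.
4. If it still drifts, swap each electrode in turn with one from the good rig. Drift that persists with a model cell implicates the headstage or amplifier.

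Current clamp recordings are partly usable. Input resistance, spike amplitude, firing counts and EPSPs should be valid if access was stable and you didn't adjust holding current to counter the creep. Discard absolute resting potentials and thresholds, since the drift may not have been linear. Exclude from the LTD analysis any runs where you compensated or used voltage clamp, because those cells really were progressively hyperpolarized.

From now on, log the bath offset after every cell and flag anything beyond about 3 mV.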